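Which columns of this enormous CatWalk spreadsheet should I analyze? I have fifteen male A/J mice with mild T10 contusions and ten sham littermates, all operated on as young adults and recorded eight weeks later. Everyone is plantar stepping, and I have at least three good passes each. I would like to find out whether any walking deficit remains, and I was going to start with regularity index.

Start with girdle support. Even without injury, A/J mice have regularity near 50% and unusual print positions, which can conceal a mild lesion. Their lasting deficit is likelier to show in which paws carry them.

Divide time spent on just the forepaw pair or just the hindpaw pair by total analyzed time, then multiply by 100. Make percentage time on four paws secondary. Average each animal's passes, test against your sham littermates in both directions, and check that differences survive speed adjustment. This advice rests on little evidence, so cross-check it with Basso scores.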